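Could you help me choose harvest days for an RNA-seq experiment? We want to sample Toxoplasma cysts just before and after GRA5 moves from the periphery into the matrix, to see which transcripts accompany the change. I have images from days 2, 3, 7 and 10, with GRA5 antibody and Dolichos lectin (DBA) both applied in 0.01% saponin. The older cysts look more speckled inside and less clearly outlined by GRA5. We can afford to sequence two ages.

First, stain new fixed coverslips using one 10-minute pulse of 0.01% saponin, with no detergent in any later buffer. Continuous saponin increasingly strips GRA5 as cysts mature, so your transition may happen during staining.

The pulse leaves walls DBA-negative on days 1 to 3. Include continuous 0.01% saponin and 0.2% Triton X-100 companions at each age, and identify cysts by transmitted light and a bradyzoite marker.

Compare the fractions retaining GRA5 rims. Schedule sequencing around rim loss only if pulsed cysts show it too.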